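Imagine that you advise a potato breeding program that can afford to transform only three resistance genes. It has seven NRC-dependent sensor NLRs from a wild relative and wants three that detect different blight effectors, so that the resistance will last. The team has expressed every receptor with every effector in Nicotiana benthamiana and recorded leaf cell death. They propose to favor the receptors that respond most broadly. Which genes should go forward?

You cannot rank them until you know that the death needs an effector. A sensor from another species can switch on N. benthamiana's own NRC helpers unaided. It then appears to recognize everything, so you might select it for false breadth or throw away a good gene as faulty. A weaker promoter may leave the problem intact.

Start by growing wild-type and nrc2/3/4 knockout plants, and clone the NRCs of both the donor and N. benthamiana under 35S. Put each sensor alone into both genotypes. One that is quiet and functional in wild type can stay there. One that kills only wild type needs its helpers replaced, and you must do that in the knockout, since adding a helper removes nothing.

Now try each helper in the knockout, with and without that sensor. Begin with donor NRC2 if the sensor depends on NRC2. You want a helper that stays quiet both ways, and coming from the donor does not guarantee that. Prove that it works by giving it a known compatible sensor and effector.

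Then rebuild your table. Every knockout test spot gets three things: the sensor, the chosen helper and one effector. Start at an OD600 of 0.2 and score after three days. Sensor plus helper is your negative control, and the known pair plus helper is your positive control. Retest hits with an unrelated sensor and the same helper, expecting no death.

If the donor tolerates agroinfiltration, shorten the list beforehand to effectors that kill resistant but not susceptible accessions. You can also co-express sensor and effector in a susceptible accession.

The evidence for helper replacement is narrow and rests on shortlisted effectors, so pilot every sensor. Finally, choose genes with distinct, verified targets and infect stable transformants, because responding to overexpressed effectors does not prove that a gene protects the crop.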